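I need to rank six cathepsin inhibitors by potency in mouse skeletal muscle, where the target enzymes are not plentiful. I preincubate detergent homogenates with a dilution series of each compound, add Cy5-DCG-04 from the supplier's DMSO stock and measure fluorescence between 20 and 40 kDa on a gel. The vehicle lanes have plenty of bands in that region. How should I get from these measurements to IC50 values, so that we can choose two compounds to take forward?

Fix the labelling before fitting any curves. The usual probe is an ethyl ester, and in a protease-poor homogenate much of its fluorescence can come from unrelated proteins. That signal can persist at every dose, making a good inhibitor look incomplete and obscuring the band you need.

Prepare the free acid fresh each day by holding 100 µM probe in 10 mM NaOH with 10% DMSO for one hour. Dilute it a hundredfold into pretreated homogenate buffered at pH 5.5 with 50 mM acetate and 2 mM DTT. The buffer absorbs the resulting 0.1 mM NaOH. Label for an hour in darkness.

First test both forms on one gel, with and without 10 µM E-64, because the gain has only qualitative support and individual enzymes may differ. If the acid keeps competed bands with less background, repeat your titrations with it. For each competed band, calculate remaining activity as (sample − E-64 control) / (vehicle − E-64 control). Fit this against log concentration, and rank apparent IC50 values obtained with identical incubation times.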